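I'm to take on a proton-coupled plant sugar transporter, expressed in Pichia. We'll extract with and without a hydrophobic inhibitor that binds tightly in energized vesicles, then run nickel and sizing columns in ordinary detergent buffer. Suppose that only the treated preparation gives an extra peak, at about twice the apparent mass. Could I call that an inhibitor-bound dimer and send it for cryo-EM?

I'd be drawing two claims about composition from one measurement of size. A column doesn't identify what adds the bulk, and a treatment can change what purifies together without remaining there itself.

My peak could therefore be one empty transporter attached to Pichia proteins. VMAT2 extracted with reserpine can pick up a host oxidase and still finish with a vacant site, despite that drug's near-irreversible reputation. This is unexplained and isn't seen consistently across labs, so for my protein it's only a possibility, but both halves of my label could be wrong.

I'll look for colour and extra bands, and search the peak's peptides against the host proteome. Since purified VMAT2 can bind its inhibitor without a gradient, I'll also dose after purification, starting at 100 µM, in molar excess, for two hours on ice. Maps with and without that dose should tell me which sample, if either, holds inhibitor.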